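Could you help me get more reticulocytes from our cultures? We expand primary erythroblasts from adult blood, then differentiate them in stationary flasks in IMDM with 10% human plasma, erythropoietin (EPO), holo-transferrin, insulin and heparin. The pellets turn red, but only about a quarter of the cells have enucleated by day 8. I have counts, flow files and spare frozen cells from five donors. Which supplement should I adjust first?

Test the basal medium first. IMDM has different nutrient and salt concentrations from blood and can restrict terminal differentiation even with 10% plasma. Adjusting supplements leaves that restriction in place. In commercial human plasma-like medium (HPLM), you can reasonably expect about twice your day 8 enucleation, along with more cells.

1. Split erythroblasts from at least three donors between IMDM and HPLM. Match supplements, seeding density and feeding so that only the base differs.
2. Give both arms 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO. Do not economize on serum, because 1% supports growth but costs enucleation.
3. Leave out insulin and heparin, which add no yield with serum. If you retain 10% plasma instead, include 4 U/mL heparin to prevent clots.
4. If you need serum-free HPLM, replace the serum with 10 µg/mL low-density lipoprotein, or 2.5 µM cholesterol solubilized with 0.1 mg/mL methyl-β-cyclodextrin. Yield should be similar or slightly lower. Without a cholesterol source, viable counts drop within three days.
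5. Refresh on days 3 and 6. EPO is needed only for the first three days, while serum and transferrin must remain through day 6.
6. Harvest around day 8. Count viable cells, excluding extruded nuclei under about 7 µm. Score CD235a-positive, DRAQ5-negative cells as enucleated and confirm on cytospins.
7. Choose the condition and harvest day by viable count × enucleated fraction ÷ cells seeded. Numbers level off at days 6–8 while the percentage keeps climbing, so percentage alone can mislead.

The evidence for the switch comes from one laboratory, and the responsible components are unknown, which makes your paired cultures worth running. IMDM can also reach high enucleation in longer protocols. For now, report your rate as specific to IMDM on day 8, with the base as a likely limitation.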